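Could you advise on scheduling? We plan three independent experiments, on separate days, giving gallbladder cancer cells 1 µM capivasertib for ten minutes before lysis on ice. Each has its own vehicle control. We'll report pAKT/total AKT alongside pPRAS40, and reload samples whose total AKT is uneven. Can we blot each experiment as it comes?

Most people would worry about variation between gels, but each day's vehicle gives you a comparison on the same membrane. I paused instead over your using the drugged protein as a reference, since a reference that drifts carries the ratio with it. In calcium imaging, for instance, two dye signals fading unequally can distort a cell's apparent recovery. Likewise, a day of high-dose capivasertib can deplete AKT, inflating the ratio and making sound samples look underloaded.

Depletion takes time, though. AKT turns over across many hours, and ten minutes at a low dose changes phosphorylation without appreciably changing abundance.

Go ahead and blot as you go, with treated and vehicle samples side by side. Keep your reloading rule, and summarize the three fold changes.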